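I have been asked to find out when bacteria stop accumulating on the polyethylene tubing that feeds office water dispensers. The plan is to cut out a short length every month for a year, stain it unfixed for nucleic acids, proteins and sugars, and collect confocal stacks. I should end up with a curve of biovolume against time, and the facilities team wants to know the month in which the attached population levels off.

They are asking about cells, and my curve would show stained volume. On PVC in one chloraminated supply, those are known to part company, mainly at high biomass: big clusters can look hollow, and biovolume can miss high cell counts and ATP. That isn't established for polyethylene, but I should check for it before naming a month.

So I need to halve every sample. One half gets imaged, with vertical sections through its biggest clusters. I'll sonicate the other for 3 minutes in 50 mL of filtered, dechlorinated tap water, scrape it, and rinse with 10 mL. The scraper gets 1 minute of sonication in 5 mL. In the pooled liquid I'll measure intracellular ATP and, by flow cytometry, total and intact cells. Concentration times pooled volume, divided by inner wall area, gives each per square centimetre.

Lysis, leftover clumps and extracellular DNA can bias these numbers, so my handling must stay consistent. I will call a plateau only when counts and ATP level off, however flat the image curve looks.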